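One or two lipid molecules per hundred is the customary helping of PI3P in artificial vesicles for studying HOPS, a yeast complex that ties membranes together. I read that its relative CORVET looks dead on that recipe. It works at about ten per hundred, provided the other lipids suit it.

My other reading concerned proteasomes, which digest proteins. The smallest inhibitor dose that blocks one subtype leaves another partly active, possibly because a neighbouring subunit changes the binding site. Anyone calibrating on the first underestimates how much work the targeted subunit does.

Both recipes are fitted to the easier customer and then shortchange the harder one.

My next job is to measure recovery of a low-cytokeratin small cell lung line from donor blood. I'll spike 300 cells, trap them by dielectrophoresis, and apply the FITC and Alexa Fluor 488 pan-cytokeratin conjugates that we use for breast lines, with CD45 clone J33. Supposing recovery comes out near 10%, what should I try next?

I too would be borrowing a recipe from an easier target, and a real but small response can sink into background that way. The breast lines are my HOPS, and the lung line my CORVET or stubborn proteasome. Trapped cells could be sitting there unseen while I wasted weeks adjusting the electrodes. Small cells can also escape trapping, so I'd count cells before staining to separate the two.

Those parallels suggest adding more reagent, but scarce cytokeratin offers few binding sites, and I need more dye at each. Broader isoform coverage won't ensure that. On matched aliquots, I'll compare the cocktail with unlabelled CK3-6H5, AE1 and AE3 (5 µg/mL, 30 minutes), followed by three washes and Alexa Fluor 488 anti-IgG1 (10 µg/mL, 20 minutes). If dimness is the trouble, recovery should climb to perhaps half or more. J33 is IgG1 and would turn leukocytes green, so I'll replace it with the IgG2a clone 5B1.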